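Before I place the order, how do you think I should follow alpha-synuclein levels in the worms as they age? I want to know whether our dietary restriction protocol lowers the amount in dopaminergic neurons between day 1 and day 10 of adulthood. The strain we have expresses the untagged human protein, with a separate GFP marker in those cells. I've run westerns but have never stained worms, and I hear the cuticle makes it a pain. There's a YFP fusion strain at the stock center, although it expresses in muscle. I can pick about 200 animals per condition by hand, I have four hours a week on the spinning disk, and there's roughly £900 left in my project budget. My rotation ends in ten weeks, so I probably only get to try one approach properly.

I'd keep your strain and run westerns. Provided the transgene is expressed only in dopaminergic neurons, whole-worm lysate reports their alpha-synuclein. Skip the YFP strain, since muscle won't answer your question.

Spend the money on a human-specific antibody such as MJFR1, and pilot 50, 100 and 200 worms per lane, because eight neurons give little signal. Boil in SDS sample buffer, transfer to 0.2 µm PVDF, and fix the membrane in 0.4% PFA for 30 minutes to retain the protein.

Aim for three independent cohorts, sampling both diets on days 1 and 10. Blot for GFP too, and count neurons on the spinning disk, since cell loss or reduced promoter activity could lower the signal.

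If the pilot is blank by week two, switch to freeze-crack staining with experienced help. Aggregation may hide an epitope and mimic loss, so confirm any drop in staining intensity with a second antibody that binds well away from MJFR1's C-terminal site.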